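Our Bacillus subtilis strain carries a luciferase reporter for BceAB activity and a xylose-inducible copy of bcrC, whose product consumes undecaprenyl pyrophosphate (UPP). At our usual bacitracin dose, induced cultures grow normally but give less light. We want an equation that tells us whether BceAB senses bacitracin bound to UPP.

Only one dose was tested, which confounds sensitivity with output. At low occupancy, complex C ≈ [drug][UPP]/Kd, and light = background + A·f(C), where f saturates. Half-maximal light requires a fixed C*, so the half-maximal dose is EC50 ≈ Kd·C*/[UPP]. Overproduction can halve A nonspecifically, even in healthy cells, but A drops out of EC50.

Therefore, accumulate UPP by deleting bcrC, normalize full dose-response curves to their own ranges, and look for a lower EC50 with bacitracin but not mersacidin, which binds lipid II. Results vary between laboratories, so check that complementation reverses any shift.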